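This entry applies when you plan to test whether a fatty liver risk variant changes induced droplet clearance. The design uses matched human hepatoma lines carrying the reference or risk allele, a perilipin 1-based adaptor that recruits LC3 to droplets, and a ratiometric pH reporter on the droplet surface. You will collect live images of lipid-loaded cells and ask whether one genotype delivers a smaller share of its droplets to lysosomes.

A droplet scores positive when it reaches a lysosome, becomes acidic enough and is still in the cell at imaging. In HepG2 cells, tethering lowers lysosomal acidity signals and triggers triglyceride export by lysosomal exocytosis. The positive count probably understates delivery.

1. Prepare a control for each genotype with an adaptor that cannot bind LC3. The perilipin 1 domain increases lipid storage, so the baseline must contain it.
2. Record the reporter, a neutral lipid stain and tagged LAMP1 in separate live channels. LAMP1 gives location independently of acidity, which LysoTracker cannot do.
3. Fix a cutoff, with the ratio increasing as pH falls. The 99th percentile of droplets in neutralized cells may serve.
4. Determine the passing fraction of fully LAMP1-enclosed droplets in every genotype and treatment. This is the decisive check, because each enclosed failure is an uncounted delivery, and unequal detection distorts a genotype comparison.
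5. Clamp at pH 4.5 and score again. The clamp also acidifies free droplets, so use it solely to confirm reporter responsiveness.
6. Where misses are frequent, first try counting enclosed droplets. Alternatively, (p − b)/(s − b) may estimate the lysosomal fraction, with p, s and b being the unclamped passing fractions of all, enclosed and free droplets. It depends on accurate enclosure calls and is unstable when s is close to b.
7. Quantify export, since both estimates exclude it. Give 0.5 mM oleic and palmitic acid at 2:1 for 12 hours, follow with 6 hours in serum-free medium, and measure cell and medium triglyceride.
8. Check the route. Label unpermeabilized cells with LAMP1 antibody at 1:50 for 20 minutes on ice, and use a TRPML1 or SYT7 knockout, since this export needs both proteins.

Report an acidified fraction by default. Call a thresholded genotype difference a delivery difference only when almost every enclosed droplet passes in all groups and export is negligible.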